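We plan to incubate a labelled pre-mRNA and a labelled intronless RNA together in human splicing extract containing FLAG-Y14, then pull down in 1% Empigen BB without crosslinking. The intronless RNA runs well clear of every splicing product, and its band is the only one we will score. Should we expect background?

**Best answer:** Yes, overlapping bands would be the usual worry, but yours are well separated.

You are also expecting a blank after harsh treatment, and durable structures can defeat that expectation. Collagen IV, for instance, remains prominent in mass spectra after collagenase digestion, probably because its end domains resist the enzyme. Here the durable structure is eIF4A3, locked onto RNA by MAGOH–Y14. It withstands Empigen, so Y14 should recover your spliced mRNA despite binding it indirectly.

That survival requires a complex deposited by splicing, however, and the RNA you are scoring has no intron. Whatever remains on the spliced mRNA runs elsewhere and cannot change your answer. Run the pulldown as planned, and expect the intronless band to stay near the tag-only background.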